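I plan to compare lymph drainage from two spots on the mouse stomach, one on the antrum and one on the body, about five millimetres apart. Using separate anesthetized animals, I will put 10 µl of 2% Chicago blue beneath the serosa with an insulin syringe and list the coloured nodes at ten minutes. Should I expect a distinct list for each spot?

Your comparison treats the place where a label is delivered as the only place it drains from. Whenever a label can move through the surrounding material, its real source grows while you wait. Two nearby sources can merge, and their outputs then look alike even if they are normally separate.

Your spots are close, and the dye has ten minutes to cross the gap. In the mouse intestine, 2% Chicago blue, like Evans blue, spreads along the wall, lymphatics and nodes. I can't be sure of the stomach, but I suspect your lists will be too long and overlap too much, suggesting shared drainage where there may be little.

Reaching for just any black pigment could give you the opposite error. Under the intestinal serosa, India ink and graphite hold their position but show no drainage. Chinese calligraphy ink holds its position and also marks the node within seconds. That is an observation, and explanations such as a different binder remain guesses.

Before the comparison, try the blue dye and AMI calligraphy ink in separate mice, filming from before the injection and watching the edge of each deposit. Use 10 µl of ink as supplied, and check the bottle in the ileum too, where a vessel and node should darken within a minute. Drop the blue if it creeps towards the other spot, and adopt the ink if its stomach deposit stays compact while a dark vessel leads you to a node.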